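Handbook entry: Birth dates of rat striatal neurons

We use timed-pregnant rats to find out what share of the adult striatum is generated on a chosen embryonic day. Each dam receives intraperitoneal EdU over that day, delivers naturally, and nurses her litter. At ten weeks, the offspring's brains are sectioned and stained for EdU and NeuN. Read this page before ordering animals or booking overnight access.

1. Set the injection interval by pup survival first. Dosing every three or four hours catches more S phases, but stillbirth and abandonment can leave no adults to count.
2. Use a robust outbred stock, and give each 24-hour window its own dams to limit exposure.
3. Pilot four injections of 15 mg/kg, six hours apart. This starting point comes from ICR mice and is unverified in rats.
4. Follow pilot litters through nursing for every window, recording stillbirths and abandonment. In mice, four-hour spacing can spare over half the pups on one day and almost none a day later.
5. If losses are heavy, inject fewer times, further apart. Smaller doses at the same frequency are untested, and handling may contribute to the harm.
6. Compare labeled cell density at birth with a single-injection control to confirm that repetition adds label.
7. In adults, divide EdU/NeuN double-positive cells by all NeuN-positive cells at several rostrocaudal levels, because coverage can vary with position. Windows can overlap, so their sum cannot prove complete labeling.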